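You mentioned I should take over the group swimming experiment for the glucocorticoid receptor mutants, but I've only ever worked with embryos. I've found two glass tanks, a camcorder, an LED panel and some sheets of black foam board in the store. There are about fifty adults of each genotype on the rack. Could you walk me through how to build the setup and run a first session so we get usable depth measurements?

Fill both tanks with 20 cm of system water at rack temperature. Stand them on an open table with foam board only between them, diffuse the LED panel behind them, and film from the front, level with midwater. Lock focus and exposure, and keep a ruler in shot. Make a removable foam board enclosure too, equally bright inside, because shelter can hide or reveal a mutant's depth phenotype without shifting wild types.

Assuming these are zebrafish, net five of one genotype into each tank, step out of sight and film for fifteen minutes, scoring the first five separately as settling. Aim for eight groups per genotype, matched for sex and size, each tested exposed and enclosed in balanced order. Alternate genotypes between tanks, change water between groups, and test at consistent hours because cortisol varies daily.

Every ten seconds, score the fraction in each third of the depth, blind to genotype. Each group is one replicate. Try spare wild types first to catch reflections.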